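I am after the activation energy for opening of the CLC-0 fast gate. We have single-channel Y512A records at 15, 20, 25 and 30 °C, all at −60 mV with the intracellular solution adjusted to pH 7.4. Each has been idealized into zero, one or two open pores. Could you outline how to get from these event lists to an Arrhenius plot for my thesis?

The usual route is to cut the obvious gaps and calculate rates from what remains, but that leaves slow-gate closures in your data. Y512A inactivates frequently, sometimes for less than 200 ms, and these events make fast opening appear slower. Because slow gating depends strongly on temperature, the error can distort your Arrhenius slope.

1. At each temperature, plot the cumulative zero-current dwell distribution semilogarithmically and fit the initial straight segment for τ₀.
2. Drop zero-current events longer than 5τ₀, including their full durations and flanking transitions. Expect a cutoff around 50 ms near room temperature, but set each one separately.
3. Calculate α = openings/(2T₀ + T₁), where T₀ and T₁ are the retained times with zero and one pore open. Correct for missed events where needed.
4. Divide the number of one-to-two transitions by T₁. If this clearly exceeds α, slow closures remain, and you should model inactivated states explicitly.
5. Plot ln α against reciprocal absolute temperature and multiply the slope by −R.

The cutoff is a convention, so report how the activation energy changes between 4τ₀ and 10τ₀. Consider the cleaner C212S background for further recordings.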